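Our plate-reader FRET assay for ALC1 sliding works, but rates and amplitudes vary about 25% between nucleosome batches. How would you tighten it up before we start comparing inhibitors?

My first suspect is variable reconstitution. Free DNA and hexasomes change the responding fraction and can compete for enzyme. Run your existing batches side by side on a 5% native gel, scan both dyes, and see whether composition tracks performance. Amplitude differences alone suggest labelling or starting position, while rate differences suggest concentration errors or competing DNA.

Then make one batch large enough for the whole comparison, using single lots of DNA and octamer. Titrate the octamer to DNA ratio from about 0.9 to 1.3, and purify by glycerol gradient or preparative gel if free DNA exceeds about 5%. Quantify by DNA absorbance and store on ice for a few weeks, or validate frozen aliquots for longer campaigns.

Use single-use ALC1 aliquots in excess over roughly 10 to 20 nM nucleosomes, so that substrate concentration errors matter less. Fix the temperature and DMSO, and use low-binding plates with 0.01% Tween 20. If you activate with PARP1 and NAD, standardise that preincubation carefully, because PARylation strongly affects the rate.

Fit rate constants and normalise to vehicle wells on each plate, with no-ATP wells and a reference inhibitor alongside. If Z′ exceeds 0.5 and the reference IC50 agrees within about twofold between batches, start comparing. Read both dye channels before adding ATP to catch fluorescent or quenching compounds.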